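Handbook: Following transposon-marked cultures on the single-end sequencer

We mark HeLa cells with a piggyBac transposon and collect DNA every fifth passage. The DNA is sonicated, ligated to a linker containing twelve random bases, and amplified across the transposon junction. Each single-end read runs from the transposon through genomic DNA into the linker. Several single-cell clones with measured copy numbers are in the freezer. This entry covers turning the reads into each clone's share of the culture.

Most people first try BLAT at 95% identity and count shear lengths. Instead:

1. Align with BWA-MEM, filtering on mapping quality and intact junctions. A site's reads share one flank, so local reference differences can make an identity cutoff erase even a dominant clone.
2. Divide each site's distinct linker tags by the total across sites. Large clones exhaust shear lengths and look too small even after statistical correction.
3. Test every cutoff on the frozen clones, because evidence for these failures comes from one cell line. With k copies, expect k sites near 1/k each.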